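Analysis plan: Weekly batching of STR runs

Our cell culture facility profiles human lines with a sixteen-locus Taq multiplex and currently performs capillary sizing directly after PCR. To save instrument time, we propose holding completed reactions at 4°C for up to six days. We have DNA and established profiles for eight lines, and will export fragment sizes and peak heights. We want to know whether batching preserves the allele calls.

A quick check that peaks remain strong and single could approve product that is one base too long. Residual Taq can extend the A-tailed allele (N) by another untemplated base, even under refrigeration, and the resulting N+1 can eventually displace it.

We will therefore define N by injecting each reaction immediately. At the same time, we will divide the remainder among untreated storage at 4°C, untreated storage at room temperature, 3 mM EDTA at 4°C, and freezing at −20°C. Separate aliquots will be denatured in fresh formamide and sized on days one, three and six.

The primary outcome at each locus will be the peak-height fraction H(N+1)/[H(N) + H(N+1)], with positions fixed by the initial injection. An increase restricted to untreated material will be read as support for enzyme activity, although sizing cannot prove the mechanism.

Batching will use prompt freezing or EDTA, provided calls match day zero. Shifted traces will be rejected. Because behavior differs between assays, we will repeat this assessment after changing primers or master mix, or increasing Taq or final extension, since promoting A-tailing can also promote N+1.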